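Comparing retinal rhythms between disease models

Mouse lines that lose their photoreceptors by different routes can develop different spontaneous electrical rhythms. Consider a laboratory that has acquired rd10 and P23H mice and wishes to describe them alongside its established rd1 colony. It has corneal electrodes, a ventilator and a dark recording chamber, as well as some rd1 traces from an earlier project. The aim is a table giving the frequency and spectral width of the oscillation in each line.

Such data arise when coupled bipolar and AII amacrine cells oscillate in an anaesthetised animal, so each spectrum reflects both genotype and drug. Urethane, the customary agent for lengthy terminal work, leaves rd1 with a peak near 7-8 Hz and only about 1 Hz wide. With ketamine/xylazine, even during paralysis and ventilation, the peak is about 5 Hz wide and occupies the 10-15 Hz range familiar from isolated retina. A drug difference can therefore pass for a strain difference.

Record every line under intraperitoneal ketamine (87.5 mg/kg) and xylazine (10 mg/kg), with timely ketamine supplements and no benzodiazepines. Exclude archived traces obtained with other agents. Using urethane throughout is no remedy, since it need not distort all lines equally.

Because rd10 and P23H oscillate near 5 Hz, separate breathing artefacts by gradually slowing ventilation to 60 breaths per minute on pure oxygen while monitoring gas exchange. Fit log spectra with an aperiodic background plus Gaussians, and tabulate each mean and width (2.355 standard deviations).

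The drug effect rests on limited rd1 evidence. Check other lines against isolated retina, and do not assume that the values hold awake.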